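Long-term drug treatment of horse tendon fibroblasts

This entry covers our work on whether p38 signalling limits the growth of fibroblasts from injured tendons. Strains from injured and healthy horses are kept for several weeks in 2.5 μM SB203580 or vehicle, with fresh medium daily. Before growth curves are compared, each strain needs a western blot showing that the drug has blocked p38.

Most people would first test phospho-HSP27 (Ser82) in a healthy strain, then use it for all the others. But other kinases can phosphorylate that site. In human Rothmund–Thomson fibroblasts it can persist despite p38 blockade, while falling in normal cells. That evidence is limited and may not apply to horses, so check each strain at p38's direct substrate, MK2.

1. Harvest vehicle and drug cultures while young and cycling, because senescence alters p38 activation.
2. Blot for total MK2 with an antibody that recognises the horse protein. Resolve 45–50 kDa well and keep the loading control elsewhere, because the bands lie close together.
3. Find the doublet in the vehicle lane. Its upper band is activated MK2, so without it the test is inconclusive.
4. **Accept inhibition when the upper band disappears and the lower remains.** This shows that MK2 is present but no longer activated. If the shift persists, check the drug and dosing.
5. Use phospho-HSP27 only in strains where it follows MK2 on this schedule. Never raise the dose merely to clear it, since another kinase may be responsible.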